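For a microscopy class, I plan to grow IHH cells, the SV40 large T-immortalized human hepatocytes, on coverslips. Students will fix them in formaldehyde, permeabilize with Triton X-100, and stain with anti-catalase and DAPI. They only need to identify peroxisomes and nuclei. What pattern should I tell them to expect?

You're using a cultured line to show a normal structure, and a line missing one delivery pathway can leave a marker in the wrong compartment. IHH does have such a gap. It lacks the receptor PEX7, so proteins with a PTS2 targeting signal stay cytosolic, and α-oxidation and plasmalogens are deficient. Students staining for thiolase might think there were no peroxisomes.

To spoil your class, though, the defect would have to affect the protein you stain. Catalase uses the separate PTS1 route, which works in these cells. Your stock may well lack PEX7, but the students will find peroxisomes either way.

Tell them to expect many small, bright dots scattered through the cytoplasm around a DAPI-stained nucleus, and run the practical as written.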